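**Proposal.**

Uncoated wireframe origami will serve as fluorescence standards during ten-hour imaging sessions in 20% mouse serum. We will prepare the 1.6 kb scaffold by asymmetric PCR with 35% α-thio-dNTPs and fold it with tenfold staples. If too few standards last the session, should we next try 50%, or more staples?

**Review.** Both fallbacks add more of something, without testing less. Once a process is past its optimum, escalation deepens the problem. In yeast, overproducing the receptor that triggers a protein's destruction can leave more of that protein, possibly because surplus receptor stops bridging it to the degradation machinery.

Your thio share is the corresponding excess. Raising it would cost more standards and make the design seem unworkable.

Go down instead. Ten-hour survival is best around 15–20%, at roughly twice the unmodified level. Folding is impaired at 35% and poor at 50%, perhaps from weakened pairing, despite adequate PCR yields. More staples bring no visible gain. Use 40 µM α-thio-dNTP and 160 µM normal dNTP per base, and check folding microscopically against unmodified particles.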